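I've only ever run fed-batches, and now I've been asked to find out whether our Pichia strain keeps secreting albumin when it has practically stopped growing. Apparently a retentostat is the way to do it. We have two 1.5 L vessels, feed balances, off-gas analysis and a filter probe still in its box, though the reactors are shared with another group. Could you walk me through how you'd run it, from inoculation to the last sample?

I'd run a chemostat, then retain the cells for three weeks. With one probe, duplicates run sequentially, so book five weeks each. Assuming a methanol-free promoter:

- Water-test the probe, autoclave it in place and batch 1 L of mineral medium at 25°C and pH 5.5, with dissolved oxygen above 30%.
- Feed 10 g/L glucose at 25 mL/h for about seven volume changes (12 days) in both runs, confirming CO2 is steady. Longer can raise maintenance demand and lower viability during retention, so if bookings slip, inoculate later instead of extending this phase.
- Switch the level-controlled outflow to the filter and taper to 5 g/L over several days, avoiding abrupt starvation.
- Take small samples every two days for dry weight, viability and albumin, checking degradation on gels.
- Finish below 0.001/h growth, calculating secretion per viable biomass from albumin outflow plus accumulation.

Assay both broth supernatant and filtrate, because fouled filters retain albumin.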